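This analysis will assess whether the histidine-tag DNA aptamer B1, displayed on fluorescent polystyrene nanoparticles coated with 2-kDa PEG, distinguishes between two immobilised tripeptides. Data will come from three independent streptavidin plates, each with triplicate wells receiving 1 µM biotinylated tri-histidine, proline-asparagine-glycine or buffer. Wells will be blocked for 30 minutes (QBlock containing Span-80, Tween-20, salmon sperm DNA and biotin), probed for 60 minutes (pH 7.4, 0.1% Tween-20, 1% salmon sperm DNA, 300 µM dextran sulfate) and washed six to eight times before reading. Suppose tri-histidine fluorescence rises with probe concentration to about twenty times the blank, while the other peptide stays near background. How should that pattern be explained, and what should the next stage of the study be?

Let's follow the peptide first. It binds streptavidin before free biotin arrives, and that bond releases far too slowly for a 30-minute block to strip much. Both peptides use the same anchor at a concentration that should saturate the wells, so loading is unlikely to differ twentyfold.

Next comes the particle. Could its DNA or polystyrene simply stick to histidine? At pH 7.4 the imidazoles are mostly neutral, salmon sperm DNA and dextran sulfate compete for charge-based binding, and PEG and Tween suppress hydrophobic sticking. Sticking to the plate would also light up the other wells.

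Then we wash, losing weakly held particles and keeping those attached through several aptamers. That avidity can magnify the contrast, so we shouldn't read it as a single aptamer's affinity ratio, but it still requires a preference for the peptide.

We should read the pattern as B1 particles selectively recognising tri-histidine over proline-asparagine-glycine, consistent with B1's histidine-tag target. Next we map that selectivity using single substitutions and different flanking residues, then test proteins with and without the motif. We include scrambled-aptamer particles to confirm sequence dependence and report any fitted affinity as an apparent particle value.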